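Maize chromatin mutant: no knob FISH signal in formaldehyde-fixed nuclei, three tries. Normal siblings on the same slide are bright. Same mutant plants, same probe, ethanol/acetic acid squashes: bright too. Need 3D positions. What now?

Keep the formaldehyde, but try much less. Fixation that suits wild type can abolish even a high-copy repeat's signal in a mutant, possibly because the crosslinked chromatin resists denaturation or probe entry. The siblings show that the hybridization works, and the squashes show that the repeats are still there.

Compare your current fixation with 0.1%, 0.3% and 1% formaldehyde in both genotypes, holding time and temperature constant and quenching with glycine. Even 1% may be too much, though the right level for maize knobs is uncertain. Embed the nuclei in a thin polyacrylamide pad so that they keep their shape. Permeabilize in 0.5% Triton for 30 minutes and treat with RNase A at 100 µg/ml for an hour at 37 °C.

If that isn't enough, try three treatments on separate pads: 0.1 M HCl for 10 minutes to extract histones, HCl followed by 0.01% pepsin in 10 mM HCl for 5 to 10 minutes at 37 °C, and 10 mM citrate, pH 6, at about 90 °C for 10 minutes to loosen crosslinks. Citrate is my first choice for material already fixed. If recovery is partial, raise the denaturation temperature by about 5 °C.

Include a CentC or 45S probe in another colour. If it lights up in the mutant while the knobs stay dark even with light fixation, the obstacle is specific to knobs, so concentrate on protease and heat. If both fail, work on general permeability. Check the DAPI stacks too, because decondensed knobs could spread their signal thinly enough to look blank. In that case, use summed projections to find them and measure them as volumes.

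Take one fixation and the mildest treatment that give high, comparable detection in both genotypes, with the siblings' usual knob pattern intact. Report detection rates, since scoring only bright spots could exclude the most altered nuclei. Keep siblings in the same pad, and compare nuclear height and volume with untreated nuclei of each genotype. Mount with spacers and collect stacks at 0.2 to 0.3 µm steps.

If FISH still fails, large knobs that remain compact can often be mapped directly as bright DAPI bodies, after you validate that against FISH in siblings. Unsquashed ethanol/acetic acid nuclei in acrylamide are another fallback, though shrinkage limits you to approximate relative positions.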